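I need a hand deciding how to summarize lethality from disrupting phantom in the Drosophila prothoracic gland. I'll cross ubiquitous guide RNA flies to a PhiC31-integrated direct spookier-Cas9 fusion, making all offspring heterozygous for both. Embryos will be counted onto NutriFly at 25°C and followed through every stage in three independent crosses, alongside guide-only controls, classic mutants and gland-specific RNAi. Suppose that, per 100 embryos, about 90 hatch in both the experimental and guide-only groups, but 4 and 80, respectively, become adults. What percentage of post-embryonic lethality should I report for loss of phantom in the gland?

Post-embryonic lethality takes hatched larvae as its denominator. Experimental survival is 4/90, or 4.4%, against 80/90, or 88.9%, in guide-only controls. Relative survival is therefore 5%, and equal hatching indicates no additional embryonic loss.

The guide-only group cannot reveal whether Cas9 itself damages the gland, which could also cause ecdysone deficiency and arrest. Cas9 toxicity depends on dose, however, and is chiefly a concern with strong, Gal4/UAS-amplified expression. One integrated copy driven directly by spookier should produce considerably less. Toxicity would also have to be severe to change the reading. If Cas9 alone reduced adults from 80 to 70, lethality attributable to targeting would still be about 94%, and even halving them to 40 would leave 90%. Explaining most of the loss would require a Cas9 line that was itself barely viable. A Cas9-only cross would document this cheaply, but is unlikely to move the estimate much.

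Report about 95% control-corrected post-embryonic lethality for gland-specific phantom disruption, calculated as 1 − (4/90)/(80/90). Give the raw values alongside it: 95.6% (86/90) for experimental larvae and 11.1% (10/90) for guide-only controls. Calculate these for each cross, and show the stages of arrest beside those of the RNAi animals and classic mutants. The few adults plausibly reflect mosaic or in-frame editing, while classic nulls are expected to die earlier, as embryos, because they lack zygotic phantom function from the outset.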